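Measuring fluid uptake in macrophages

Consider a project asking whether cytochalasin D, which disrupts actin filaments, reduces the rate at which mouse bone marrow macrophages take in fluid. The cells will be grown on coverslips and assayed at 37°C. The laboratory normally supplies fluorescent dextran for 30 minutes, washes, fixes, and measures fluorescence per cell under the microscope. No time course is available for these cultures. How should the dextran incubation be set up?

A quick comparison at 30 minutes could declare entry unaffected when it has actually fallen. Fluorescence records entry minus exit, so a treatment that slows both can look inactive. This happens with Latrunculin A in Drosophila S2R+ cells, which recycle fluid rapidly: entry can drop by more than half while longer pulses conceal the loss. With mouse macrophages and cytochalasin D it is a risk, and the following procedure checks for it.

1. Prepare drug and vehicle coverslips for two pulse lengths, about 1 minute and the usual 30 minutes. The short pulse is the essential addition, because it leaves little time for exit, although it may not exclude exit altogether.
2. Give all coverslips the same pretreatment time, and keep drug or vehicle present during the pulse.
3. Apply a pH-insensitive dextran, starting at 1–2 mg/mL. Acidic endosomes quench FITC, which can resemble loss of tracer.
4. Stop promptly with ice-cold washes, fix, and image.
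5. Subtract the signal of matching cells given dextran on ice, which estimates the background.
6. At each pulse length, calculate R = (treated − treated background) / (vehicle − vehicle background).

If R is low at 1 minute and moves toward 1 at 30 minutes, test exit directly. Load untreated cells for 2 hours, wash, and chase without dextran in drug or vehicle for increasing times, such as 0, 5, 15 and 30 minutes. Fix the cells and express their signal as a fraction of the starting value. Greater retention in drug indicates slower efflux, though long-loaded dextran may leave at a different rate from newly internalized fluid.

Let the two ratios decide the assay. If they match, keep the 30-minute pulse for this drug. If a deficit appears only late, investigate retention or delayed drug action before attributing it to entry. If an early deficit fades, report entry from the 1-minute pulse.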